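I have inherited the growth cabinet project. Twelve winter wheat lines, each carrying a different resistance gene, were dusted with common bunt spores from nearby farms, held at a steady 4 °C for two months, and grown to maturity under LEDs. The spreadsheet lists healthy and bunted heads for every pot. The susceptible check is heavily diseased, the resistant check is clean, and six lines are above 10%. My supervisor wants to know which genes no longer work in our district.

First I need to get these lines into an autumn field sowing, because that is where the 10% cutoff can tell me a gene is overcome. Long, constant chilling followed by indoor growth can push lines over it even though they resist the same spores outside. Several of my six apparent losses could be useful genes.

Do the checks reassure me? Not much. The susceptible one has little room to get worse, and very strong resistance holds in either place. Even a similar ranking outdoors would not mean that the same lines fall below 10%.

So here is the work I need to do.

1. I will coat seed of all twelve lines and both checks with the same spore batch, at about 0.75 g per 100 g of seed.
2. I will sow when the soil is at 5–10 °C, in at least two randomized blocks of roughly 140 plants per plot, and repeat the following year.
3. I will calculate incidence as 100 × bunted heads / total heads, with one bunted spikelet enough to count a head. If the susceptible check is below about 50%, I will distrust that season's passes.
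4. I will call a gene overcome if it repeatedly exceeds 10% outdoors, and keep it if it stays at or below that.
5. I will send borderline or conflicting lines back to the field. Mixed spores can conceal a rare virulent race, but another cabinet run would confuse virulence with environment.
6. I will keep genes that fail only in the cabinet, flag them as possibly environment-sensitive, and suggest pairing them with other effective genes. Any that cannot overwinter here stay unresolved.

Cold is the likely cause, although the evidence is thin. Comparing both sets of verdicts line by line will show me which genes shift, and no single correction factor can replace that. For today, I will report six unconfirmed failures against this inoculum.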